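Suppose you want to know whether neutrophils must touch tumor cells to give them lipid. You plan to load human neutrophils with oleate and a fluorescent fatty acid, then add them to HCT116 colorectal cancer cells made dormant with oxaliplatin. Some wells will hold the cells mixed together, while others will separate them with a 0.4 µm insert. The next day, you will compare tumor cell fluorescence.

Add a third arm that receives unfiltered medium conditioned by the labeled neutrophils. Dormant colorectal cancer cells can acquire label from such medium while showing none across a 0.4 µm insert, so the planned comparison could wrongly imply a need for contact. This discrepancy is qualitative, limited so far to this pairing, and unexplained. Because stray dye or debris could make the medium misleading, test the final donor wash and probe-only medium, check neutrophil viability, and confirm with isotope-labeled fatty acid. If transfer through medium survives these checks, conclude that contact is unnecessary.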